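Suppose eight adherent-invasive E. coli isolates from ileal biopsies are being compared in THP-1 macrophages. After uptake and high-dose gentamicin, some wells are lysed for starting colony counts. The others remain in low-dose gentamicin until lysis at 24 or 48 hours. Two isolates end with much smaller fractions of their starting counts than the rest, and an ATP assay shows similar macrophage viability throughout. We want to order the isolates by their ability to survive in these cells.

Begin with what changes the intracellular count. Bacteria divide at rate g, are killed at rate k, and exit alive at rate r. With constant rates,

L/L0 = exp[(g − k − r)t].

Killing and exit enter identically, so lysates cannot separate them, and gentamicin destroys whatever exits. Losing a tenth every two hours would leave under a third after a day without any intracellular killing. Bulk ATP can stay normal while scattered dying cells eject bacteria. We must therefore catch the departing bacteria alive.

1. Wash and lyse baseline wells after high-dose gentamicin to obtain L0. Keep separate wells in low-dose gentamicin for each harvest.
2. Two hours before harvesting, wash at least twice and supply antibiotic-free medium. Plate the final wash to detect carryover.
3. At harvest, collect all the supernatant before any washing. Plate it, concentrating by centrifugation if needed, to obtain S per well.
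4. Lyse and plate that well's cells to obtain L.

S represents release only if bacteria do not multiply outside. Growth within two hours is possible but unproven, and optical density can miss early divisions. Test each isolate in the assay medium by microscopy or timed colony counts of macrophage-free supernatant. If it multiplies, shorten the window and confirm that release remains detectable. Never omit antibiotic overnight.

Now calculate retention, L/L0, release fraction, S/(S+L), and total viable recovery, (S+L)/L0. Rank by retention with release alongside. Low retention with little release is consistent with clearance, whereas high release prevents calling the isolate a poor survivor. Uniformly low release supports the ordinary ranking.

Because S omits earlier departures, an unchanged ranking after adding it does not exclude bias. Sample several windows before estimating cumulative loss, and use imaging where possible to distinguish ejection from cell detachment. Evidence on release covers few isolates in one cell line, so its share of a survival deficit and its role in tissue remain uncertain.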